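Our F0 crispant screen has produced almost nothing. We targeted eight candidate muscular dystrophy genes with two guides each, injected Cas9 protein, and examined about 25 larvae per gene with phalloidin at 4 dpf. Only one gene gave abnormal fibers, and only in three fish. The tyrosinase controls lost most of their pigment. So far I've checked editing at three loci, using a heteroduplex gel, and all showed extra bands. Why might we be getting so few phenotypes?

Most likely, unchallenged 4 dpf larvae are too young and lightly loaded to show a phenotype, compounded by incomplete knockout. Tyrosinase validates your injections but not the other guides, and heteroduplex bands can appear with modest editing.

- The muscle may need stress or time. Swim larvae in about 1% methylcellulose for a few hours, titrated to spare controls, then score birefringence and phalloidin. Repeat at 6 to 7 dpf, subject to your animal approval.
- Too much functional protein may remain. Unedited and in-frame alleles can support a whole multinucleate fiber. Sequence all eight loci from about eight larvae each, using ICE or amplicon sequencing. Aim for at least 80% disruptive alleles, and otherwise use three or four guides against essential shared exons.
- Paralogs or maternal product may compensate. Check for duplicates and co-target them. Maternal contribution may require later scoring or maternal-zygotic mutants.

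Sequence first, and run dmd crispants alongside a challenged repeat. Low frameshift rates point to the guides, while clean dmd fish despite good editing point to your assay. If both checks pass, raise stable lines for the best candidates, since many dystrophy genes only show phenotypes in adults.

Retest your three-fish hit with independent guides against scrambled-guide controls, as low penetrance is plausible in mosaics.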